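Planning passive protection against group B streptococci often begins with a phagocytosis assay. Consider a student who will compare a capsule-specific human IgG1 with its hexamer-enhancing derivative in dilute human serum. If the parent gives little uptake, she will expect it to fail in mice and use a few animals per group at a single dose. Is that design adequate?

The design is inadequate, because one species' diluted serum cannot establish inactivity in another species. With one pneumococcal antibody, a seemingly inactive parent promotes uptake in mouse serum and protects mice. For group B streptococci this is a risk to check, since a protective parent could leave small groups underpowered. The student should keep her screen, then compare both antibodies in recipient-mouse serum, starting at 2.5% with human neutrophils, and enlarge the groups if the gap shrinks. In either case, she should test the parent at both the derivative's dose and three times that dose.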